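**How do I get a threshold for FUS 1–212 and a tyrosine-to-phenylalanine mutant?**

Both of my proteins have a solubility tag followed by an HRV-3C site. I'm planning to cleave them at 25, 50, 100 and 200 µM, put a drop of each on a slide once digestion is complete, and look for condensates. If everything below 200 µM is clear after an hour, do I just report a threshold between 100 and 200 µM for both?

No, an hour is too early to interpret the clear samples. Purified FUS 1–212 at 20°C can stay clear for about 10 hours after tag removal and then form droplets at around 12 hours. Your lower concentrations could still condense, and two proteins that look alike at one hour could differ by morning. Use sealed chambers and compare both at 12 hours.

1. Concentrate the proteins, still tagged, in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA.
2. Set up both series, adding a point near 300 µM in case the mutant interacts weakly.
3. Add protease to 1 µM, load the chambers and seal them right away. An open drop loses water, so its concentration will no longer be the one you pipetted.
4. Give a separate aliquot about 30 minutes, then confirm digestion on a gel.
5. Leave the chambers at 20°C and image each one 12 hours after its protease went in. Use that time for both proteins, even if one shows droplets sooner.

Light scattering won't let you skip the wait. The freshly cut domain runs as a monomer even when loaded at a concentration that condenses later.

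The delay probably reflects the energy barrier to starting a droplet, which can keep a supersaturated solution clear, especially near the phase boundary. The alternative is that oxidation, aging or water loss has to occur first, in which case the late threshold describes an altered sample.

Since droplets may still be developing when you image, call your values apparent thresholds. For each protein, give the highest clear concentration and the lowest one with droplets, and label that interval "apparent threshold, sealed chamber, 20°C, 12 hours after protease addition."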